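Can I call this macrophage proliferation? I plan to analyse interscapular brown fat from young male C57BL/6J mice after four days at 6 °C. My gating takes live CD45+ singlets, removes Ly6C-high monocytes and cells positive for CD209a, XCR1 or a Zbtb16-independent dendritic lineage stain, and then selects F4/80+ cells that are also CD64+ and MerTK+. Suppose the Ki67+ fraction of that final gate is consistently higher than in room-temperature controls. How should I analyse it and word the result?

Yes, you can read that as increased macrophage cycling.

The wording becomes a problem when F4/80 is the only evidence of identity. In mouse brown fat at your time point, new macrophages accumulate, but most immune proliferation transcripts are found in dendritic cells, and the monocyte-derived ones express the gene for F4/80. A Ki67 rise in a gate drawn on that marker alone therefore doesn't show that macrophages divide, and would have to be reported for "F4/80+ myeloid cells".

Your gate removes dendritic cells and monocytes, then confirms macrophages with CD64 and MerTK as well as F4/80. The cells in which you measure Ki67 are already identified by several markers, so the ordinary analysis applies.

Set the Ki67 threshold with your usual staining controls and apply the same gates to both groups. Divide Ki67+ macrophages by total macrophages for each mouse, and compare cold with control using mice as the replicates. Show the full gating sequence in a figure, and state that cold increased the fraction of cycling macrophages.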